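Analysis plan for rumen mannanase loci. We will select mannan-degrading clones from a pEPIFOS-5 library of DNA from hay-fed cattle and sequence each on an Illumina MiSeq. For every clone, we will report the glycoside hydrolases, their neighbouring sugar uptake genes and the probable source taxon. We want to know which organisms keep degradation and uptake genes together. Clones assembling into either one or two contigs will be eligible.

A hasty analysis would merge two contigs because they total a normal insert length, and could thereby report a locus that exists in no organism. Rumen DNA in pEPIFOS-5 can form clones with two separate inserts and two complete backbones in one circle, even when the contigs total only slightly more than 30 kb. The frequency is unknown, so we will assess every split clone.

1. We will prepare DNA from restreaked colonies and save the reads before vector removal. Clones giving one full-sized contig, with vector at both ends and no other insert sequence, will go directly to annotation.

2. Every clone with two unjoinable contigs will be sequenced on a MinION and assembled as a full circle with vector retained. This is the deciding step. We will look for reads passing from one insert through an entire backbone into the other, or joining the contigs directly.

3. We will check each assembly against a digest with an enzyme that cuts the inserts but not the vector. Cutting within the vector can yield identical fragments from a double circle and two separate fosmids.

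4. While long reads are pending, we will count contig ends adjoining vector, alongside a known single-insert control that should show two. Four such ends will mean that the contigs are treated as unlinked, although this count cannot tell one double circle from two fosmids. If only one end of each contig adjoins vector and all four are well covered, one interrupted insert is likely, and we will confirm it by sequencing a PCR product across the gap.

5. Inserts separated by vector will receive independent annotations and taxonomic assignments. We will subclone them to locate the mannanase activity.

Unresolved pairs will be listed with unknown linkage. We will count genes on different contigs as linked only when reads or a sequenced PCR product join those contigs without intervening vector.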